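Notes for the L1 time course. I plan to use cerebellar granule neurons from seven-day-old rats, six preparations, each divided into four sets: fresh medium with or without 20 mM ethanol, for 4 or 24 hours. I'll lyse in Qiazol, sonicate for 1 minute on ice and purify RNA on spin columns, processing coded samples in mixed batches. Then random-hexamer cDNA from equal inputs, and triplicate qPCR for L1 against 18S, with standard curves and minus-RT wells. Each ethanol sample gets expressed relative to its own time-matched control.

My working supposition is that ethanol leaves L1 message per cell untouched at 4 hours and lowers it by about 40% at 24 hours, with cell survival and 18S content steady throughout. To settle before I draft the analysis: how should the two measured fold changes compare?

The measured quantity is L1 relative to 18S, divided by the same ratio in the time-matched control. With survival and 18S per cell steady, this tracks L1 message per cell. Effects of fresh medium and continued neuronal maturation are shared within each pair, and random hexamers prime both RNAs.

One possible distortion is greater RNA degradation after ethanol, since L1 message and structured ribosomal RNA need not deteriorate equally. To create the supposed effect, degradation would have to remove about 40% of amplifiable L1 relative to 18S, specifically in the 24-hour ethanol samples. That is unlikely when the cells are surviving normally, Qiazol rapidly inactivates RNases, and samples are processed in mixed batches. Sonication may shear some RNA, but it is applied to every group, and short amplicons from randomly primed cDNA tolerate moderate fragmentation. Any residual difference should be small beside the expected change.

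Resolution is the other consideration. A fall to 0.60 corresponds to about 0.74 cycle at ideal efficiency. Technical scatter is typically around 0.1 to 0.2 cycle, so six paired preparations should reveal this shift unless their responses vary widely.

Under the stated supposition, the fold changes should be about 1.0 at 4 hours and 0.6 at 24 hours, making the later value about 60% of the earlier one. The corresponding ΔΔCt values are about 0 and +0.74. The analysis can be drafted as planned, comparing those two values within each preparation to test whether the ethanol effect depends on time.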